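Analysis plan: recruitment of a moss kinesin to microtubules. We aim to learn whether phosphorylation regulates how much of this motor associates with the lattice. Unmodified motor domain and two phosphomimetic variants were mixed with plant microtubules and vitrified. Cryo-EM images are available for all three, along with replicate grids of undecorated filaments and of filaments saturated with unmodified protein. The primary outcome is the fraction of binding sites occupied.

The 80 Å layer line weakens both when motors leave and when bound motors wobble, so it cannot establish occupancy alone. We will therefore average aligned segments in real space, regardless of apparent decoration, and scale their axially averaged profiles to tubulin. Outer density, M, will be integrated broadly enough to capture blurred heads. Coverage will be estimated as (M − M_bare)/(M_saturated − M_bare). Because this score is provisional, we will test it against our controls and buffer-matched co-sedimentation. Variants retaining substantial density despite a faint line will be reported as bound but disordered.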